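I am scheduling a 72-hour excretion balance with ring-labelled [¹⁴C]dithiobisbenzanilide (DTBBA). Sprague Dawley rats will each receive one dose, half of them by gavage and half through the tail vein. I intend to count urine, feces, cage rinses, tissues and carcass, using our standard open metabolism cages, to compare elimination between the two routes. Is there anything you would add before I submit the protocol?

Run it as written. Open cages become a problem when this compound goes into mice, since B6C3F1/N mice lose a few percent of the dose as exhaled ¹⁴CO₂ and recovery comes out short. Your animals are Sprague Dawley rats dosed orally or intravenously, and under exactly those conditions they exhale almost none of the DTBBA label. Collecting their air would change little. Express each sample as a percentage of the administered radioactivity, total them for recovery, and compare the urinary and fecal shares between routes. Submit the protocol with your present sample list.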